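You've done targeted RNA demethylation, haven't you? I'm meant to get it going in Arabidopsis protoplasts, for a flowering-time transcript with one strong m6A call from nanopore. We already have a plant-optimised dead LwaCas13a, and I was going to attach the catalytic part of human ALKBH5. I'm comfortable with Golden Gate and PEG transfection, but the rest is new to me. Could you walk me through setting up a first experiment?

I haven't done bench work myself, but your plan is reasonable. Confirm the site first, since one nanopore call can mislead. Use SELECT, a ligation and qPCR assay in which less m6A gives more product, comparing wild type with a low-methylation line such as vir-1 or FTO-treated RNA. Check that your protoplasts express the transcript, and harvest at a fixed time because many flowering genes cycle.

Fuse ALKBH5 residues 66 to 292 to the dCas13a C terminus through a short flexible linker, with nuclear localisation signals and a UBQ10 or 35S promoter. Put GFP and an AtU6-driven guide on the same plasmid. Try three staggered 28 nt antisense spacers that cover the methylated adenosine, one centred on it, because this fusion can fail from even a few nucleotides away. Its reach in plants is uncertain, so add one flanking guide for comparison. Your controls are a non-targeting guide and an inactive H204A fusion.

Transfect about 200,000 protoplasts with 20 to 40 µg of clean plasmid, pooling enough for several micrograms of RNA, and harvest at 18 to 24 hours. Use three independent preparations and aim for over 50% GFP-positive cells. Normalise SELECT to a nearby unmethylated adenosine so expression changes don't mimic editing.

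If nothing moves, check for full-length protein, then try more guides, then Arabidopsis ALKBH10B as the enzyme, tiling guides afresh for it. For a scarce transcript, co-transfect a reporter carrying the region and confirm it gets methylated. Flowering time itself will need stable lines.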